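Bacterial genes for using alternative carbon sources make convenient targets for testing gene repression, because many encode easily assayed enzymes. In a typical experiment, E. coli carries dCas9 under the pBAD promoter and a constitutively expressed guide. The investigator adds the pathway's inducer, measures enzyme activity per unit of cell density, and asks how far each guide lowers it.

The default for a catabolite-sensitive target is medium without arabinose. At the conventional 0.2%, this sugar can suppress the target independently of dCas9. Every guide then appears effective, and although a control given the same sugar exposes the error, strong and weak guides remain crowded together near background.

Omitting arabinose works because pBAD is not completely silent. An amount of dCas9 that barely shows on a blot can repress a target about 100-fold.

First, measure a no-guide strain with and without the pathway's inducer to define the available range. Next, test a few promising guides with that inducer alone, dividing induced control activity by each guide's activity. If the best approach the uninduced baseline, use these conditions throughout. Arabinose is the fallback when all guides are weak, and it should be raised from very low concentrations only while control activity holds.

The evidence rests on gusA, and leakage changes with copy number, strain, and medium, so each system needs its own pilot. Targets indifferent to arabinose permit ordinary induction, while timed knockdown requires a tighter promoter.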